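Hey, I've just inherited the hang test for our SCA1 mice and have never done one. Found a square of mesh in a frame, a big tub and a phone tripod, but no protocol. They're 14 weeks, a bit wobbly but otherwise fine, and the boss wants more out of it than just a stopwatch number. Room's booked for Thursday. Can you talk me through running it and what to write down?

You've got the kit for an inverted grid test, and filming it will give your boss the extra detail. Check it's on your animal protocol, and practise on a spare mouse before Thursday.

Pad the tub and support the mesh 35 to 40 cm above the padding, with the phone positioned to see all four paws, at 60 frames per second. Let the mice settle in the room for 30 minutes, then weigh them. Place each in the centre, allow a few seconds to grip, turn the mesh over smoothly and start timing. Run three trials with a 120 second cutoff and ten minute rests, interleaving wild type littermates and staying blind to genotype. Clean with 70% ethanol and dry fully between mice.

For each trial, record:

- Mouse ID, sex, weight and latency, noting whether it fell, jumped or reached the cutoff.
- Hindlimb releases (hind paws off, forepaws holding), tallied separately from grip loss leading straight to a fall.
- Steps and missed placements, separately for front and hind paws.
- Number and total duration of pauses lasting about a second or more, plus any tremor or clasping.

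Don't count releases as errors, or your wild types could look impaired. Healthy mice sometimes hang by their forelimbs as they climb, while wobbly but strong ones may cling and pause. Provisionally read more releases as better and more pausing as worse, dividing by hang time if it varies. Check against beam walking within each genotype when you can, and reconsider if releases accompany slips, early falls or weakness.

SCA1 mice can hang well despite poor coordination, so these scores and misses per step may tell you more than latency, and they stop a motionless mouse looking skilled. Tape around the frame edges to discourage climbing over, and show the ID card at the start of every clip.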